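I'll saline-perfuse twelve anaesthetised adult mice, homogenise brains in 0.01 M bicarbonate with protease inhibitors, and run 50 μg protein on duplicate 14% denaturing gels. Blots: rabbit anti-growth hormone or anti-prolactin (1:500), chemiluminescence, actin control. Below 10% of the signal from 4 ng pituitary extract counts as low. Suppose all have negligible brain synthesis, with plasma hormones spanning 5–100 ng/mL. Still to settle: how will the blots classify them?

With negligible local synthesis, the obvious remaining source of a band is hormone in trapped blood, so its amount needs comparing with the cutoff.

Brain is roughly 10% protein, so a 50 μg lane represents about 0.5 mg of tissue. Blood occupies roughly 3% of unperfused brain, giving about 15 nL of blood, or a little under 10 nL of plasma, per lane. At the highest concentration, 100 ng/mL, that supplies about 1 pg of hormone before any perfusion. If saline removes around 90% of the blood, roughly 0.1 pg remains, and a mouse at 5 ng/mL contributes twenty times less.

The reference is much richer. Growth hormone and prolactin are major pituitary proteins, each making up on the order of a percent or more of the total. Four nanograms of extract protein should therefore contain tens to hundreds of picograms of each, putting the 10% cutoff at several to tens of picograms. Residual plasma falls short by a factor of tens or more, even in the mouse with the highest level. A mediocre perfusion would not close that gap, so differences in circulating hormone will not sort the animals into apparent high and low expressers.

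The blots should classify all twelve mice as low for both growth hormone and prolactin, with absent or very faint hormone bands in both duplicates and normal actin bands.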